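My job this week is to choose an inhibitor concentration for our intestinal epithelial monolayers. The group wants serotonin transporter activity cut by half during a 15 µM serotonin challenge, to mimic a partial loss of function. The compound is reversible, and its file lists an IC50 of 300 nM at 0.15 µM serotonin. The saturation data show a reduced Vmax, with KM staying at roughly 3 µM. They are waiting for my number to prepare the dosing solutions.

The natural choice is 300 nM, on the grounds that a steady KM means a steady IC50. But KM from suppressed uptake is too imprecise to promise that. At 15 µM serotonin, many more transporters will face inward, and a compound favoring that state could be about three times as potent. My intended 50% block would then be nearer 75%, leaving half the activity we wanted.

I will therefore titrate the compound in our monolayers at 0.15, 3 and 15 µM serotonin on the same day. I will stay within linear uptake and copy the challenge's preincubation and order of additions. The IC50 measured at 15 µM will be the dose.

The ratio of the low-serotonin IC50 to the high-serotonin IC50, with its interval, will tell me whether the filed value was transferable. In case the challenge changes, I will also fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, using θ = [S]/(3 µM + [S]), for the apparent resting and saturated constants.

I won't simply divide 300 by three. That factor is thinly supported, and our cells' ion gradients could alter it.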